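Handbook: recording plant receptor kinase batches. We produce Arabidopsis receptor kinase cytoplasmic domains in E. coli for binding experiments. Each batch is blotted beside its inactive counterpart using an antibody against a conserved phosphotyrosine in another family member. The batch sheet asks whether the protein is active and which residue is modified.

These domains contain several tyrosines, and the inactive control loses autophosphorylation at all of them together.

1. Record a wild-type-only band as "tyrosine autophosphorylation, site unassigned," because conservation and customary use do not establish specificity.
2. Before entering a residue, blot its phenylalanine mutant, expressed and loaded identically. A surviving band shows that the antibody binds elsewhere.
3. If the band disappears, confirm that the mutant still autophosphorylates other sites, since inactivity also erases it.
4. Send ambiguous batches for tandem mass spectrometry, which can locate the phosphate directly.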